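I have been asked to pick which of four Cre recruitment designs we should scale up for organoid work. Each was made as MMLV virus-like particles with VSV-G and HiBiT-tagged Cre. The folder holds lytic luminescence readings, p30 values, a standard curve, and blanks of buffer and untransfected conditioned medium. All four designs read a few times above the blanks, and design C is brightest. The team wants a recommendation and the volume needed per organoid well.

What catches my eye is that all the signals are weak and none of the negative controls contains particles. Untagged MMLV/VSV-G particles can give lytic signal while both of these blanks stay flat. With scarce cargo, that could account for the whole reading. C might simply contain the most particles, and dividing by p30 would still leave background masquerading as Cre. Both the ranking and the dose have to wait for a proper comparison.

First, I will make the designs again alongside particles carrying Cre without HiBiT, ideally matched to each design. I want about three independent untagged preparations, concentrated exactly as the tagged ones are, because their spread sets my detection threshold. Repeated wells from one tube cannot tell me that.

Second, I will measure p30 in every preparation by ELISA.

Third, I will put everything on one plate, neat and diluted tenfold and a hundredfold, with buffer and standards.

Fourth, I will subtract buffer and use readings in the linear range to calculate S = T − U × (Pt/Pu). Here T is the tagged reading, U is the untagged reading, and Pt/Pu is the ratio of tagged to untagged particle input.

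Fifth, I will ask whether S exceeds three standard deviations of the untagged preparations at that input. Designs that pass get converted through the standard curve and ranked by Cre per unit of p30. Their starting volume will be the desired amount of Cre divided by the corrected concentration. Any others get listed as undetected above particle background, with no dose attached. If none passes, I cannot name a winner.

Before we scale up a weak positive, I want a Cre immunoblot and a protease protection test. The untagged particles belong in that test too, since background from internal proteins could survive digestion and look like enclosed Cre.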